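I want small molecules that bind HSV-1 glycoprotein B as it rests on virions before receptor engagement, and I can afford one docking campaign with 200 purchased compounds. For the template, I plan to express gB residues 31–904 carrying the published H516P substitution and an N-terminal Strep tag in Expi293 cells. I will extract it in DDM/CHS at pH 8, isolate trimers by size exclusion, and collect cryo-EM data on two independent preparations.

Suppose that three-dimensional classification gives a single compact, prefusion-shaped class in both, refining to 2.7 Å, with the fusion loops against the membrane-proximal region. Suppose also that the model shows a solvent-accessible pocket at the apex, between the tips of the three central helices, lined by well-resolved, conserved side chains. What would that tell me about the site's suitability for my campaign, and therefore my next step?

The pocket lies between the tips of the central helices, and H516P sits in those same helices, close to that end. The proline works by obstructing the helical extension needed for the postfusion form. It could therefore preserve the overall prefusion shape while changing the very packing I want to dock against. Conserved side chains don't resolve this, since native residues can line a cavity that exists only in the mutant.

A single class is also less reassuring than it sounds. I would be seeing only molecules that expressed, dissolved in detergent, ran as trimers and aligned well. If the resting apex moves between open and closed arrangements, the mobile particles could be discarded during classification, leaving a sharp map of a state that is rare on virions. Two preparations would repeat both that selection and the mutation. The flexible N-terminal region could likewise vanish on averaging, making the entrance look clearer than it is.

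Some other worries do recede. At 2.7 Å with good side-chain density, a gross tracing error is unlikely. The compact shape argues against postfusion gB, pH 8 avoids acid triggering, and fusion loops resting against the membrane-proximal region suggest that detergent has not badly disturbed the base. But an intact base says little about a shift of two or three angstroms at the apex, which would be enough to change the docking ranks. Testing purchased compounds against the same construct would not rescue me, because it could confirm binders to an engineered site.

So I would be confident that the pocket exists in this population of H516P trimers, but quite unsure that resting virions present it. That is too little to justify my only campaign. Tomography of wild-type virions could reveal a grossly different apex, though it is unlikely to define the pocket's side chains.

I will hold the order and determine the apex structure with His516 restored, holding gB prefusion by a restraint well away from the site, such as a disulfide between lower domains. As a check on that restraint, I will compare its helix positions and apex opening with tomographic density from wild-type virions. If the pocket persists and the shapes agree, I will dock against the His516 model. Otherwise, the 200 compounds should go to another site.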